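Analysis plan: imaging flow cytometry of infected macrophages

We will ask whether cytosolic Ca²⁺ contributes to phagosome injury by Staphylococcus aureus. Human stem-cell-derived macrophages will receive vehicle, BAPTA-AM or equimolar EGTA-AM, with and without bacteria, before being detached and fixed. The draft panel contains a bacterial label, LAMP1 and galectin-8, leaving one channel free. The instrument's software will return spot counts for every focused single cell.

Galectin-3 will occupy the free channel and provide the damage endpoint. Its recruitment survives chelation, whereas galectin-8 recruitment can depend on local Ca²⁺ signals and disappear under BAPTA-AM despite continuing injury.

Spot masks will be built independently, with no galectin-8 gate. For each arm, we will calculate mean galectin-3-positive compartments per cell in infected samples minus that in uninfected samples, pairing comparisons by experiment. Galectin-8 will be reported separately as a recruitment response. Because galectin-3 can miss small lesions, any claim of protection will also require reduced release of preloaded dextran.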